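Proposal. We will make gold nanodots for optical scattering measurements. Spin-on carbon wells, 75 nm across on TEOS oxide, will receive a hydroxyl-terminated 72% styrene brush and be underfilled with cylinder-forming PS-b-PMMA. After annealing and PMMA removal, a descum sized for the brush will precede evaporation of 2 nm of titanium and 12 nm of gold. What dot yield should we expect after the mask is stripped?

Review. The yield depends on a single coating giving the intended behaviour on two unlike surfaces. Where it doesn't, and the base of a well favours the sacrificial block, that block can lie flat there. The permanent blocks bonded to it then form a lid, separating it from the central cylinder.

In this design the metal would land on that lid, well above the oxide, and would probably leave with the mask. I would expect few dots, and the loss could easily be blamed on poor titanium adhesion.

The authors should know that a styrene-rich brush can render carbon PS-wetting while TEOS remains PMMA-wetting, perhaps through sparser grafting. That combination leaves a PS plug tens of nanometres deep, roughly ten times what their descum allows for. Please section a developed sample for TEM before depositing any metal. Set a directional oxygen etch from the measured residue and the rate inside the wells, with some overetch. Confirm on a second section that the oxide is exposed and that enough mask remains for lift-off.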